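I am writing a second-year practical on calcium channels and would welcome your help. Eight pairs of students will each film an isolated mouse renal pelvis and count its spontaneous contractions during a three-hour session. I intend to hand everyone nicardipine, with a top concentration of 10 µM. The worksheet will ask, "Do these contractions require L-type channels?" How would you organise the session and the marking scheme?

Contractions in this tissue respond differently to different L-type blockers. At 10 µM, nicardipine has little effect, while isradipine diminishes or abolishes them. Calcium waves divide similarly at 1 µM, largely keeping their frequency and propagation in nicardipine and vanishing in isradipine. Isradipine may also be blocking T-type channels, or nicardipine may be blocking L-type channels less fully. Your class would answer "no", while a class handed isradipine would answer "yes".

Assign two pairs each to nicardipine, isradipine, the T-type blocker TTA-A2 and vehicle. Everyone records a baseline, then makes five additions, rising tenfold from 1 nM to 10 µM. Ten minutes of waiting and five of filming per addition take 75 minutes altogether. Have students plot contraction frequency and wall movement relative to their own baseline, then pool the curves.

Expect TTA-A2 to stop contractions at the top dose, which supports a T-type contribution without explaining isradipine's action. Change the question to "What can these drugs tell us?", and give full marks for describing the dihydropyridines' disagreement by drug while declining to name the channel.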